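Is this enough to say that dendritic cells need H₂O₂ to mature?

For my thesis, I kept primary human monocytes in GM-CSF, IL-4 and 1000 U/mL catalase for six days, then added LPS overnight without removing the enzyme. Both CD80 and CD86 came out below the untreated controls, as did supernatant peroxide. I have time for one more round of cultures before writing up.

Not yet. Prolonged scavenging can lower peroxide outside while raising the oxidant signal inside, possibly through increased production. This is not widely established, so use your last round to test it.

Measure medium peroxide and CellROX from matching wells, subtracting each arm's unstained background before comparing within donors. Include vehicle and roughly 20 nM MitoQ, each with and without catalase, checking that MitoQ lowers fluorescence and spares viability. Recovery of CD86 would point to excess intracellular oxidants. Your deprivation explanation gains support if MitoQ instead reproduces or worsens the defect.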